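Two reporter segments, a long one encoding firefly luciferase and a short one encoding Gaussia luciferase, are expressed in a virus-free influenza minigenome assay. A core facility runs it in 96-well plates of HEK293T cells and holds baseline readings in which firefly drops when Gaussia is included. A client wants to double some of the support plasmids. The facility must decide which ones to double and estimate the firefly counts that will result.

Start with what generates each reading. Under a given plasmid mix, let A be the firefly signal without a competitor and B the Gaussia signal without one. Sharing cells multiplies these by factors p and q, giving pA and qB. The normalised ratio is then

R = (pA / qB) / (A / B) = p/q.

R below one means that competition favours Gaussia. However, A and B have cancelled, so R contains no measure of overall output. The client's signal is pA = R × q × A, and hence

fold change in shared-well firefly = fold change in R × fold change in q × fold change in A.

Support plasmids can alter every term. Doubling polymerase alone may raise R yet reduce A enough to leave firefly dimmer. Increasing NP with it is more likely to raise the product, even when extra NP alone does nothing. Long templates may be especially sensitive to NP scarcity, but that mechanism is unproven, and the pattern needs checking in each system.

The procedure follows from the need to measure every term.

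1. Set up baseline, doubled NP, doubled polymerase and all four plasmids doubled, holding total DNA constant. Favour the last for rescue.
2. Measure A, B, pA and qB under every mix, using single-reporter and shared wells.
3. Express each reading as a multiple of its own baseline.
4. Compute R within each mix, and examine all four readings whenever it increases.
5. Accept rescue only when pA itself increases.
6. Quote counts from replicated pilots at these doses, never from R.

Since A can fall for biological reasons, low counts do not establish a failed transfection, although firefly near background makes R untrustworthy. Judge technical quality by concurrent baseline wells, agreement among replicates and preferably a polymerase-independent control. Gaussia depends on q and B, so it cannot serve.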